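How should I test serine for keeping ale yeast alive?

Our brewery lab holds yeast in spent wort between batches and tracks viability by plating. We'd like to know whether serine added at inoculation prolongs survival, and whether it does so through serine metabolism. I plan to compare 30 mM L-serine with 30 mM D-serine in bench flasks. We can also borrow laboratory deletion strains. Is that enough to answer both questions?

Above all, add flasks with no supplement, because D-serine can prolong survival too. In laboratory yeast in synthetic complete medium with 2% glucose, it is ineffective at 5 mM but protective at 10–30 mM, though less so than L-serine. Your comparison could make a useful supplement look weak.

1. Set up replicate flasks with each isomer at 5, 10, 20 and 30 mM, beside the plain ones. Add osmolarity-matched flasks to assess the effect of extra solute.

2. Work out mean lifespans and confidence intervals at every concentration. L minus plain answers your storage question. D minus plain tells you whether the control is active. L minus D gives just the advantage of one isomer over the other.

3. See whether D-serine lets a serine biosynthesis mutant grow in serine-free medium. Expect it to fail, even at concentrations that extend life. That excludes nutritional replacement while leaving degradation and other activities open.

4. Measure pH and acetic acid separately. Around 10 mM, L-serine can limit acidification without reducing acetic acid, and D-serine can improve survival with no pH change. Only survival measurements can tell you whether a supplement affects survival.

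5. Try the deletion strains at a dose where only L-serine works, then at each higher dose. Losing the one-carbon genes SHM1, SHM2 or MTD1 blocks the 5 mM benefit. So does losing the putative mitochondrial serine transporter FSF1, yet that mutant responds strongly at 30 mM, so your chosen dose would conceal the dependence. Judge each mutant against its own untreated flasks, since some already live longer, and confirm that glucose restriction still extends its life.

The D-serine evidence is limited to one auxotrophic strain in one medium, so establish the threshold afresh for ale yeast in wort. Even the direction needs checking, since L-serine may shorten life where other amino acids are scarce.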